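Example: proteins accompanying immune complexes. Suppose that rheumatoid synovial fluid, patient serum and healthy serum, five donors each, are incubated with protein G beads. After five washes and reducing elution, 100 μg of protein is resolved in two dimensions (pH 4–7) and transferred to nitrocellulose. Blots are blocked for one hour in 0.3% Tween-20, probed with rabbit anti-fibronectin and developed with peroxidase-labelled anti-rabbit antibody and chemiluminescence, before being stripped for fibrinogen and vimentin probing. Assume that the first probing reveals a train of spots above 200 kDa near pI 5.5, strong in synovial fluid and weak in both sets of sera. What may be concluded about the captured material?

Protein G binds IgG and brings down whatever is attached to it. Reduction and denaturation then separate the captured proteins into their chains, which the gel sorts by charge and size. A fibronectin subunit is roughly 220–250 kDa and mildly acidic, and differences in its modification spread it into a train of spots.

Since the sample is rich in human IgG, could the anti-rabbit antibody be producing the spots by cross-reaction? Reduced IgG runs as heavy chains near 50 kDa and light chains near 25 kDa, mostly toward or beyond the basic end of this strip. Even the heavy chain of any accompanying IgM is only about 75 kDa. To explain the result, immunoglobulin would have to survive reduction as a species larger than intact IgG and also focus just where fibronectin does. That is very unlikely, so cross-reaction is not a reasonable explanation for this train.

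The captured material therefore contains fibronectin, and at equal protein loading there is more of it in the material from rheumatoid synovial fluid than in that from either set of sera. The similarly weak signals in patient and healthy serum suggest that the enrichment is local to the joint. Capture does not distinguish an antigen from a protein bound to other parts of a complex, so the finding is best stated as fibronectin co-purifying with the IgG and immune complexes of rheumatoid synovial fluid.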